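Dear colleague,

Treating unlike things identically can be unfair, because the chosen treatment may lie within one's working range and outside another's.

Electrophysiologists meet this when they spread membranes across an oiled hole. Pure lipid seals well with a silicone oil mixture, whereas a lipid-polymer blend can leak, possibly because leftover oil disrupts its packing. With hexadecane alone, both work. The good lipid control gives no warning.

Breeders meet it from the other side. Maize kernels that resist fungal contamination at the customary screening temperature can lose their whole advantage in greater heat, probably because their defences falter. One temperature gives an incomplete picture of the line.

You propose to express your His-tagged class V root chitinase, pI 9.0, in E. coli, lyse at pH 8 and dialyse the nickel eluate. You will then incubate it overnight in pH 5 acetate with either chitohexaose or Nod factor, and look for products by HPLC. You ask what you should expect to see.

You too are applying one inherited recipe to two different things. Chitohexaose resembles the forgiving lipid, Nod factor the blend, and pH 5 the lone temperature. I would expect chitohexaose cleavage, and quite possibly no Nod factor products even if your enzyme can make them. That happens with one basic class V chitinase. Assay pH or instability near the isoelectric point may explain it, but unlike the oil, no single culprit has been isolated.

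So change the whole procedure before believing a negative. Lyse cold at pH 7.5 and elute with 600 mM imidazole at that pH. Immediately add an equal volume of glycerol, then enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Leave out dialysis, and dilute the fresh enzyme strongly, to 0.25 µg/mL, in a pH 7.0 phosphate assay, with an empty-vector preparation alongside.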